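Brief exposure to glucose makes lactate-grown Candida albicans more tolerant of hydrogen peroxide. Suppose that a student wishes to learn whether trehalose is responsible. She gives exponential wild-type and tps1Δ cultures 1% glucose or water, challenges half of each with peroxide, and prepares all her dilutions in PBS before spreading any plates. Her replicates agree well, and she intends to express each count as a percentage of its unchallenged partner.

She must first establish that the cells survive dilution. Lactate-grown tps1Δ cells can lose viability within 20 minutes in PBS, apparently through hypoosmotic shock. Writing d for the fraction that withstands dilution gives:

Measured survival = true survival × d(challenged) / d(unchallenged).

Injury or glucose may make these fractions unequal, distorting protection in either direction in every replicate. The mutant can thus seem protected, although glucose fails to protect it when sorbitol, prototrophic strains and lower doses are used together. How much of that difference belongs to the diluent alone is unknown, and no general correction factor exists. The experiment should be repeated as follows.

1. Choose prototrophic strains with matched markers. Avoid uridine auxotrophs in particular, because trehalose is built from UDP-glucose.
2. Test recovery, since all later counts depend on it. Dilute each strain into PBS, fresh growth medium and 1 M sorbitol. Wait 20 minutes, or the longest time a tube will stand, and plate. Divide each count by the medium count. Include glucose-treated and peroxide-treated cells, and look for losses that vary with strain or treatment. PBS is acceptable only if recovery is unaffected throughout.
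3. Unless it recovers cells poorly, use sterile 1 M sorbitol for every dilution, quench and wash, including those of controls. Starting at 10⁷ cells/ml, four transfers of 100 µl into 900 µl yield about 100 colonies from 100 µl. Spread promptly, and also plate earlier tubes for challenged samples.
4. Titrate peroxide for each strain. The mutant needs a lower dose, leaving room to detect either a rise or a fall in survival. Compare glucose with water at one dose within each strain.
5. Measure trehalose before and after the challenge. Exponential wild-type cells may contain none detectable after glucose alone and show enhanced accumulation only under stress.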